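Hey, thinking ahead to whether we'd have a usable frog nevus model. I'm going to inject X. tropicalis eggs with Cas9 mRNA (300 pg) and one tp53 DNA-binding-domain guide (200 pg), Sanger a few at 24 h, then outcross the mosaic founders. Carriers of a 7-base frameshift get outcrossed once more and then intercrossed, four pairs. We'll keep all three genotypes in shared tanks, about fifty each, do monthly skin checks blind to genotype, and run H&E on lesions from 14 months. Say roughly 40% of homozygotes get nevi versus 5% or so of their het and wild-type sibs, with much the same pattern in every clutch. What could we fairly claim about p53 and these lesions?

Shared tanks and blind scoring take care of husbandry and observer bias, and 40% versus 5% with fifty per genotype is well beyond chance. Could an off-target Cas9 mutation be responsible? It would have to survive two outcrosses and track tp53 homozygosity in all four clutches. Unlinked hits would segregate independently, and a closely linked hit that also causes nevi is a remote possibility.

With H&E confirming the lesions, you could fairly claim that homozygous tp53 disruption predisposes X. tropicalis to nevi, raising incidence roughly eightfold, with incomplete penetrance and no evident heterozygous effect over the period observed. That's a usable nevus model.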